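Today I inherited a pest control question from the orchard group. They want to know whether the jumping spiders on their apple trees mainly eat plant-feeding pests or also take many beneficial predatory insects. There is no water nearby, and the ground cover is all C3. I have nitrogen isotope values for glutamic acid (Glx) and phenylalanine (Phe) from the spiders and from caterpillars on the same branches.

I could easily flatter these spiders. They seem to add just 1.9‰ to Glx−Phe, where most consumers add 7.6‰, so the ordinary calculation would run about 0.75 levels low and hide predation on beneficial insects. I'll give their step its own term, using the C3 baseline:

Trophic position = 2 + (δ15N_Glx − δ15N_Phe + 8.4 − 1.89) / 7.64

Values near 3 would suggest herbivorous prey. Since 1.89 is weakly established, I'll subtract the caterpillars' Glx−Phe from the spiders' for a rough upper bound on it.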